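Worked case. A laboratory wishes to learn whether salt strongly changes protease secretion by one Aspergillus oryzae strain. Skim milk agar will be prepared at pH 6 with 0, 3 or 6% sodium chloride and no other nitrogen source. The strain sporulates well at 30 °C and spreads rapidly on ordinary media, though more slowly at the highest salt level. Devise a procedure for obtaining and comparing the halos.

The treatment in this experiment alters how fast the source enlarges, and the response is visible only outside that source. In any such arrangement, slowing the enlargement leaves more of the affected area exposed. A treatment can then appear to stimulate production merely by restraining growth.

On unsalted agar, the mycelium may occupy the cleared ground almost as soon as it appears. At 6% salt, the slower colony may leave more in view. Immediate scoring would tend to understate the unsalted control most, suggesting a benefit of salt or masking real inhibition. Bringing the reading forward may simply yield plates with too little digestion to compare.

The procedure needs a period in which every colony is stationary and the enzyme still acts. For A. oryzae, refrigeration provides one. Spot about 1,000 conidia on replicate plates of equal depth and incubate for three days at 30 °C. Mark the colony outlines, then transfer all treatments to 4 °C for seven days, protected from evaporation, so that clearing can move beyond the mycelium. On day 10, report colony diameter, clearing diameter and halo width for each salt level. Since salt can also affect biomass and the enzyme's action, confirm any important difference by assaying supernatants under matched conditions.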